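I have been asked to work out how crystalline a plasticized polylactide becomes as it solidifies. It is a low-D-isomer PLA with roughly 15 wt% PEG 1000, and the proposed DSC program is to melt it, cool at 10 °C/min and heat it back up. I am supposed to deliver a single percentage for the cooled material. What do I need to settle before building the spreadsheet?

My divisor matters most. A cooling peak under 100 °C and an exotherm before melting would tempt me toward α′, but this blend cools to α. The smaller α′ enthalpy would make my answer about 1.3 times too large. Whatever grows during reheating gets assigned separately.

I'll pull one pan after cooling and compare its X-ray reflections with neat PLA crystallized at 140 °C (α) and 85 °C (α′). Once it matches α, I'll integrate from the melt to T (°C) against the extrapolated melt baseline and divide the heat per gram of PLA by 45.7 + 0.74T − 0.0011T² J/g.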